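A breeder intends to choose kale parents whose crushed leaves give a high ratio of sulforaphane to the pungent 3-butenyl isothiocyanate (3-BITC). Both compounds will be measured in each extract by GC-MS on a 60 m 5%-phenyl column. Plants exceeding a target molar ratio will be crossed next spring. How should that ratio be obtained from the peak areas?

Let S and B be the moles of sulforaphane and native 3-BITC entering the column. Oven heat converts a fraction f of the sulforaphane into more 3-BITC, leaving S(1 − f).

Native 3-BITC elutes early and sharply. The portion made in transit smears into a hump just before sulforaphane. Counting only sharp peaks gives S(1 − f)/B, while including the hump gives S(1 − f)/(B + fS). Both understate S/B, so good parents could be rejected. Calibration repairs the first expression only if f is the same in standards and extracts.

This conversion is known from standards on one instrument, and f is not established for leaf extracts or other columns. A borrowed correction factor is therefore unsafe, and cooling the inlet and transfer line leaves the column reaction running.

Instead, minimize f. Heat from 70 °C at 10 °C/min to 150 °C and wait 60 minutes, or until sulforaphane has cleared if that takes longer. Limit inlet conversion with a 20:1 split at 225 °C. Calibrate both compounds under these conditions and choose parents from the resulting ratios.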